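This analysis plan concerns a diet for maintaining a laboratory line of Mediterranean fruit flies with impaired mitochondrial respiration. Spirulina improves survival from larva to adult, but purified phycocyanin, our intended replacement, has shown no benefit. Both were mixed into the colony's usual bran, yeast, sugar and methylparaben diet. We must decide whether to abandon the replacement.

We will first retest without methylparaben. Its mitochondrial toxicity could combine with mild harm from purified phycocyanin to hide rescue, even though spirulina works. This is unverified in medflies.

Affected and healthy larvae will receive spirulina, phycocyanin or neither, each with and without preservative, at existing doses. Using replicate cups, we will estimate phycocyanin's survival gain over the matching unsupplemented diet, then the difference between the two gains and its confidence interval. Losses among healthy larvae will flag adverse effects. Rescue on preservative-free food will keep phycocyanin under consideration.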